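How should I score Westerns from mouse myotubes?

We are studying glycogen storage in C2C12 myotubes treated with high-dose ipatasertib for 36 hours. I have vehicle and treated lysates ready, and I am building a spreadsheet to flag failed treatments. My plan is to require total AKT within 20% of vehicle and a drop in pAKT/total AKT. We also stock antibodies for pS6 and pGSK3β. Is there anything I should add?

Replace both conditions, because either could reject a good treatment. Ipatasertib is ATP-competitive, and long exposure to that class can reduce total AKT. These drugs also usually raise pAKT while blocking the kinase, although decreases occur in some settings. I cannot say whether your myotubes will lose AKT, so check with about three independent pilots at your dose and duration.

Use a total protein stain to judge loading. Divide each band by its lane's stain signal, then divide by the same quantity for vehicle. Keep pAKT and total AKT in separate columns, since a shrinking denominator inflates their ratio.

Have the spreadsheet pass evenly loaded samples in which pS6 falls and pGSK3β confirms the inhibition. Both reduced and unchanged total AKT should be allowed. Take the thresholds and the expected pAKT direction from your pilots, make sure one vehicle sample cannot pass against another, and lock the rule before measuring glycogen.

Check viability alongside. If every band fades, look for underloading, degradation or cell death.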